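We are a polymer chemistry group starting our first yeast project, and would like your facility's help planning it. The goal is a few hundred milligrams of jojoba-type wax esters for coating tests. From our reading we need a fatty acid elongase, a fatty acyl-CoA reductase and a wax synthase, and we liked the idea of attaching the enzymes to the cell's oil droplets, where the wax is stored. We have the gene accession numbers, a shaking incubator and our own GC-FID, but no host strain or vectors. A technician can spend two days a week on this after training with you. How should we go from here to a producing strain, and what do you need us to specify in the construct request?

We'd start in Saccharomyces cerevisiae with unanchored enzymes. Wax reaches the droplets by itself, and the elongase and jojoba wax synthase are membrane proteins that anchoring could disable. A droplet-anchored reductase is worth testing later, on its own, because anchored proteins appear to compete for droplet surface and several fusions can yield less than one. That doesn't always happen, so combine only fusions that help alone and check the combination against the best single one.

We'd integrate codon-optimized genes under galactose-inducible promoters, building one strain with reductase and synthase, and another with the elongase added. Allow roughly three months for construction and training. Your technician can then grow three clones of each, alongside the parent, in 50 mL cultures at 30 degrees for three days.

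Break the cells with glass beads, extract with chloroform and methanol, and check by TLC. Intact waxes need a high-temperature GC column running to about 350 degrees and an internal standard.

Expect milligrams to perhaps tens of milligrams per liter initially, so your target could need tens of liters and silica purification. If yields are low, we'd boost fatty acid supply and delete competing triacylglycerol synthesis, or move to Yarrowia lipolytica and a fermenter.

In the request, specify accession numbers and source organisms, acceptable chain lengths and unsaturation, quantity, purity, deadline, and whether feeding fatty acids is acceptable. Include host, vectors and detection tags as items for us to arrange, and confirm your lab's approval for modified organisms.

Meanwhile, buy jojoba oil as a GC reference and coating benchmark, since yeast will probably make a shorter, more saturated mixture.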